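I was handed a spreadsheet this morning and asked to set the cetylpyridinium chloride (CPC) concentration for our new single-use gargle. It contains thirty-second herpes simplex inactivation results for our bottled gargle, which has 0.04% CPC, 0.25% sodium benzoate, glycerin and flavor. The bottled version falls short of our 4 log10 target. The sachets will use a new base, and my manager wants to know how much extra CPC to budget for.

My first impulse is to scale up the dose, but that assumes the spreadsheet tells me what 0.04% CPC can do. I don't expect the other ingredients to add any killing. Could they be taking some away? Benzoate can, probably by drawing cationic CPC into micelles, and it can cost enough activity to turn a pass into a failure. We might need no extra CPC.

I'll check the full recipe for other aromatic or hydrophobic anions. For amounts, mM = 10,000 × percent (w/v) / molecular weight. With 340 for CPC and 144 for sodium benzoate, I get about 1.2 and 17 mM. That is a large excess, and every row of the spreadsheet shares it, so no reanalysis will separate the effects.

What I need most is 0.04% CPC tested alone. Beside it I'll put CPC with benzoate, CPC with each other suspect, the bottled gargle and its blank base, all at matching pH, soil load and contact time. I'll end contact on size-exclusion columns and check virus recovery and leftover cell toxicity to learn each sample's readable range.

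Then I'll take log10(control titer / treated titer), with controls handled the same way. If benzoate lowers that figure by more than the replicate noise, I have antagonism. If both samples bottom out, I'll dilute them or cut the time before judging. I'll also rebuild the old recipe. Should it fail to match the bottle, I'll look for another interaction and assay the bottle's CPC.

Only then will I run a concentration series in the sachet base and set the budget. The benzoate evidence is slim and may not carry over to this virus, so I won't guess a correction. Today I'll tell my manager that the old formulation misses the target and probably undersells CPC. How long either gargle acts in the mouth would need clinical testing.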